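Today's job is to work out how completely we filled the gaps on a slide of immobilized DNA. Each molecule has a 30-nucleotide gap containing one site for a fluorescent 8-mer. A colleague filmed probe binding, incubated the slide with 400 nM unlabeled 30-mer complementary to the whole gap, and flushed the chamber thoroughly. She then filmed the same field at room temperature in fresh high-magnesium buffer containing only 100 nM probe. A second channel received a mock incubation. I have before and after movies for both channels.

Can I read the lost signal as occupied sites? That reading becomes unsafe when free complementary oligo shares the solution with a short bound probe. At a few hundred nanomolar it can shorten the probe's stays without any designed toehold, so localizations fall for two reasons. Labs have had mixed results with this, and it needs checking wherever the two strands are present together.

Here, though, the chamber was flushed and the imaging solution held only probe. No free competitor is left to disturb a bound 8-mer. A fully paired 30-mer will stay in place throughout a room-temperature movie, so each gap is either covered or open. Ordinary blocking is the right model, and I do not need a competitor titration.

1. I will correct drift and align the before and after movies for each channel.

2. I will list the molecules showing repeated binding in the first movie, dropping those visited so rarely that they could appear silent by chance.

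3. Using identical detection settings and observation times, I will score each listed molecule as active or silent in the second movie.

4. I will calculate the fraction still active, S, for each channel. The mock channel accounts for molecules lost through washing, handling or illumination.

5. I will calculate the filled fraction as F = 1 − S(treated)/S(mock), and estimate its uncertainty by resampling molecules.

6. As routine quality control, I will compare dwell time and event frequency at the remaining active sites with those in the mock channel. They should agree, since open gaps see the same solution in both. A difference would send me to check temperature, probe concentration and the wash.

I can then report F as the fraction of initially accessible gaps that were filled, with a single dwell distribution describing those left open.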